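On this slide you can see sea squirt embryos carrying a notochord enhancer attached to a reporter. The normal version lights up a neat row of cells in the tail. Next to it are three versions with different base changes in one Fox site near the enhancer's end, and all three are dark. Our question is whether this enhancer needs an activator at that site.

Dark embryos can arise because an essential activator is lost, or possibly because one damaged patch jams everything else. All three mutants could share either fault. So cut off that end, neighbors included. If expression falls again, activation gains support. If it survives, invert fifty to eighty bases around the site, with and without the mutation. When both inversions light up, jamming is favored. But before abandoning the activator, especially without rescue, mutate its neighbors, alone and with your original change. Extra or recovered expression suggests that your cut removed a brake along with the accelerator.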